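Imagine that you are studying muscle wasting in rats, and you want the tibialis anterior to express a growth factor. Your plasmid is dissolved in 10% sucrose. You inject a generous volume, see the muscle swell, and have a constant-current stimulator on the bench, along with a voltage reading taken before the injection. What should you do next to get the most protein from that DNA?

You should pulse immediately, which means the machine must already be armed. Letting the DNA soak in sounds sensible, but sucrose strengthens the field only while conductance stays low. The gain is roughly baseline conductance divided by conductance during the pulse. In mouse muscle, expect a minute's hesitation to erase about 40% of the conductance drop and half your expression. Five minutes erases the whole drop, even with a generous injection. Rats may differ, so compare current divided by voltage, and expression, after zero, one and five minutes in separate muscles.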